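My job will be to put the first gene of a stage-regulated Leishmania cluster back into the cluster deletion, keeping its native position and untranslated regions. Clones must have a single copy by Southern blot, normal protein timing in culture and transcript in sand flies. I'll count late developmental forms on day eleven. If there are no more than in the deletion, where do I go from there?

The stock worry is overdosing from extra copies, which the Southern blot excludes. But my acceptance criteria are all signs that things ought to work later, and such signs can stay reassuring while a harder requirement fails. Thawed stem cells can look healthy after a day and then decline, probably from cooling injury that takes time to surface.

My healthy-looking signs are culture protein and fly transcript. An add-back can have both and still lack detectable protein in the fly. The evidence is thin and the mechanism unknown, but I could end up blaming the gene for my construct's failure.

Before trying another gene, I'll do immunofluorescence on gut-derived cells from this line, wild type, the deletion and an intact whole-cluster add-back. I'll stain cultured add-back cells with the same settings and assign stages by morphology. If the protein matches a rescuing whole-cluster line, the gene really is insufficient alone. If it's missing from stages that should have it, I'll redesign the construct. If those stages never appear, I can't tell whether the missing protein is cause or consequence, and I'll record sufficiency as unresolved.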